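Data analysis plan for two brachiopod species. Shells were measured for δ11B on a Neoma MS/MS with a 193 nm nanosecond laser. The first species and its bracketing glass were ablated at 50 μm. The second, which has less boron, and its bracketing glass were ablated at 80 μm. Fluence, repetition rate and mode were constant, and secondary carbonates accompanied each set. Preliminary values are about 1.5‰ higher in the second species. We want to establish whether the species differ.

A hasty report might blame the higher values on the larger spots and discard a real difference between the species. Beam size does inflate δ11B on this instrument when a carbonate is ablated more widely than the glass used to calibrate it. Here, however, the glass changed size along with the shells. The area ratio, (d/d_standard)², equals one in both sets, so there is no mismatch to correct and no reason to repeat the work on that account.

We will therefore use the normal reduction. Each analysis will be blank-corrected and referenced to its neighbouring glass measurements. As routine quality control, we will confirm that the secondary carbonates in each set agree with their accepted values within combined uncertainty.

Spots will then be averaged within each shell, and shells will serve as the independent replicates. We will report the difference between species means with a 95% confidence interval that allows for unequal variances and for reproducibility between sets. If that interval excludes zero, we will conclude that the sampled species differ in shell δ11B.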